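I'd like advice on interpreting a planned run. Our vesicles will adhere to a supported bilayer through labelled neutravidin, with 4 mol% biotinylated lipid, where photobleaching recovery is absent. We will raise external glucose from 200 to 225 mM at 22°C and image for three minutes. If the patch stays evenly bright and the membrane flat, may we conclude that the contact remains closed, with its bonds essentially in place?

Carrying a resting measurement into a stressed state can mislead, because some movement appears only under load. Blisters stretch these bonds and drive them aside intact where diffusion cannot, leaving dark holes that are small and peripheral in crowded patches.

A blister has to open first, though. Your step is 25 mM, which produces almost none in biotin-neutravidin contacts, well short of the 100–150 mM that fractures them extensively. With no blister to herd the bonds, the resting picture applies. Read a flat, evenly bright patch as an intact contact, and report it that way for this step.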